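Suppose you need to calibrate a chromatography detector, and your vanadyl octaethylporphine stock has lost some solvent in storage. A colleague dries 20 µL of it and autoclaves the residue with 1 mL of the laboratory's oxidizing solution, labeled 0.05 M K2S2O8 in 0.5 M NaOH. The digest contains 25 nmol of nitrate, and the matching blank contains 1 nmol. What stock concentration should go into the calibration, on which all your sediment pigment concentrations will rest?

You should enter 0.30 mM. Subtract the blank to get 24 nmol, divide by four nitrogens per molecule to get 6 nmol of pigment, and divide by 20 µL.

Notice that I took conversion to be complete. That choice matters more than anything else here. In this strongly alkaline persulfate, the dried compound gives up nearly all its nitrogen as nitrate, with no ultraviolet pretreatment.

Some of you will have read that persulfate alone digests porphyrins poorly, and will want to correct for a yield of, say, 10%. You would enter 3.0 mM and inflate every sediment concentration tenfold. Before borrowing a yield, look at the hydroxide in the recipe. This much persulfate uses up about 0.1 M hydroxide as it breaks down. A weakly basic mixture has little to spare, which is the likely, though unproven, reason for poor recovery.

The support for full conversion is narrow, so confirm it on a freshly weighed standard. For actual sediment extracts, keep the irradiation until treated and untreated portions agree.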